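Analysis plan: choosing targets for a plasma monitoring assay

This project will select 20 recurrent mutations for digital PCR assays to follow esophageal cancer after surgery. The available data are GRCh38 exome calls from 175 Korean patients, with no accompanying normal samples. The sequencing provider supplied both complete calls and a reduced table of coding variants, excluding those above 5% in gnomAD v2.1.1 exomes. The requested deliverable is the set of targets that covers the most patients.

Ranking the reduced table directly would favor inherited polymorphisms that the old release fails to list. These can occur in most patients, and their assays would stay positive whether or not any tumor remained. Target selection will therefore restart from the complete calls.

Normalized variants will receive ancestry-matched frequencies from current gnomAD exomes and genomes, ExAC, 1000 Genomes and a Korean panel. Exceeding 5% in any source will disqualify a target. Missing entries will be coded separately and never taken as evidence of rarity.

We anticipate that the exome update will matter most, raising removals by roughly a quarter. Because this expectation is thinly supported, we will report 100 × (new removed − old removed) / old removed for identical input calls.

Exclusions resting solely on gnomAD exomes will have their quality flags and allele numbers reviewed. Shortlisted targets will be screened against another Korean resource and flagged if over half of carriers have allele fractions of 40–60%. A substantial share may still be flagged, so we will keep reserves. Patient coverage will be calculated last, and targets will require confirmation in newly collected tumor and normal pairs.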